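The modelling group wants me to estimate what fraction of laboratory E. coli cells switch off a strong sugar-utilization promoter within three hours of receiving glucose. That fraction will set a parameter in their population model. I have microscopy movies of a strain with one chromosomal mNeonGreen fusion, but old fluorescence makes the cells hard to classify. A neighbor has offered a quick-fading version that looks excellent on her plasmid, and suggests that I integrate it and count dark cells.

A quick count could label cells as off while they are still transcribing. Her degradation tag may remove nearly all visible protein once the gene is down to one copy. Even AAV, the customary middle choice, can do that despite a strong promoter.

My first build will use ASV instead, in a host with intact ClpXP. Given mNeonGreen's unusual sensitivity, this mild tag should yield roughly an hour's half-life, which suits my window. I'll also inspect cell-to-cell variation, since a fast tag such as LVA can widen it.

Before glucose, induced cells must stand clear of nonfluorescent controls, with the untagged fusion at that locus as my reference. Published experience is uneven, so I'll also test decay in each growth phase I image. That means giving susceptible cultures spectinomycin plus chloramphenicol, reading at ten-minute intervals over three hours, subtracting background, normalizing to density, and seeing when tagged relative to untagged fluorescence halves.

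Once a known shutoff registers properly, I'll score initially bright cells that subsequently fade and send the modellers that fraction.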